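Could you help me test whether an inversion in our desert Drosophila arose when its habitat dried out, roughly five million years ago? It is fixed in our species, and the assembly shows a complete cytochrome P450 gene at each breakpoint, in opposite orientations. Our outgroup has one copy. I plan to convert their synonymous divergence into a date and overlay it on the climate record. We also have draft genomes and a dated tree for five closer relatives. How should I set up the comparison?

The date you overlay should come first from those five relatives. Your P450 clock records a duplication. That coincides with inversion when staggered breaks are repaired, but an inversion splitting an older tandem pair produces the same opposed copies. You could be off by around twofold and land in the wrong climatic period. The outgroup may have diverged before any tandem pair existed, and these breaks occur too readily for parsimony to decide. Here is what I would do.

1. Establish the arrangement in every relative and mark it on your tree. The inversion's window runs from the carriers' split with the nearest noncarriers to the carriers' common ancestor. If yours is the only carrier, the window is its whole terminal branch.

2. Align the two junction regions together and against an uninverted chromosome, including intergenic DNA. Duplicated spacer and partial or decayed genes favor staggered breaks. Your two complete P450s make me suspect earlier duplication, since that family often occurs in tandem.

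3. Locate the duplication on a tree of these genes, neighboring P450s and outgroup genes. An adjacent pair in an uninverted relative would strongly indicate that it preceded inversion.

4. Estimate T = K/(2r) with its uncertainty, taking r as about 0.011 per site per million years per lineage. Use corrected synonymous divergence for K, or noncoding divergence for a copied segment. Avoid transposons.

5. Put T on the climate figure as the inversion date only if it agrees with the window and the structure supports staggered breaks. If it is clearly older, draw the window as a band and give the duplication its own symbol. Then ask whether the band overlaps the drying.

6. If the drafts yield neither a window nor structural evidence, report T as an approximate upper limit. An old T would then leave an origin during the drying entirely possible.

Continued gene conversion could make T too young to serve as a limit, and ancestral polymorphism could put the origin before the window. Please don't just halve T, either. The known cases are too few to justify a standard correction.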